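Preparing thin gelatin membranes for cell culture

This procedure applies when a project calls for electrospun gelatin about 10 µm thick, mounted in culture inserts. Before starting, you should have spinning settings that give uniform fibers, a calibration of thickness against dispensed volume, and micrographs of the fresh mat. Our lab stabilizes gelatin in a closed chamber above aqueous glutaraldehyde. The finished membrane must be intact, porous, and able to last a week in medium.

Aqueous glutaraldehyde also releases water vapor, which can fuse gelatin fibers even on a frame.

1. Spin about 175 µm of polyvinylpyrrolidone (PVP), then the gelatin on top. PVP appears to absorb the moisture, sparing the gelatin.
2. In a hood, crosslink both over 25% glutaraldehyde for 90 minutes, since milder treatment sacrifices stability. The PVP normally becomes a film.
3. Clamp dry, gelatin upward, so that film supports mounting.
4. Dissolve the PVP in buffer, then quench with glycine and wash to protect cells.
5. Compare micrographs with an unbacked control, because the benefit's size is unknown.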